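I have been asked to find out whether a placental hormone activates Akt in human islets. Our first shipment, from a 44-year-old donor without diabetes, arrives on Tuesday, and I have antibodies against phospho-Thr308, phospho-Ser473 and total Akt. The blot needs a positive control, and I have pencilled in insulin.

A quick blot could wrongly dismiss the hormone, with my insulin lane equally flat. Shipped islets often resist insulin and IGF-1 even without diabetes, partly because chronic mTOR/S6K1 feedback disables IRS proteins. I will damp mTOR while stimulating, giving MSDC-0160 (piloting 10, 20 and 50 µM) with 100 ng/mL IGF-1 for 90 minutes. Phospho/total Akt at both sites should exceed vehicle and IGF-1 alone. The hormone gets tested with and without sensitizer too. Laboratories disagree about this resistance, so I will check each agent separately in our islets.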